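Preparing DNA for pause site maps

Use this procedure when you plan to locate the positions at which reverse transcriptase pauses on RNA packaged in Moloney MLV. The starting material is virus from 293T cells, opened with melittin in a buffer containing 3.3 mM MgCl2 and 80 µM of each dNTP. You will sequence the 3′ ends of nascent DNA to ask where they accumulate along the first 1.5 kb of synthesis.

The usual approach adds only IP6 to stabilize the cores, but that mix yields little DNA and almost no long products. The resulting shortage of distant ends could be mistaken for strong early pausing.

1. Include 6.7 mM pH-matched ATP or CTP. Efficient synthesis here requires millimolar ribonucleotide, although it is not a DNA building block. Equimolar GTP or UTP will not serve.
2. Set IP6 at 40–80 µM. Exceeding 160 µM saves more cores but severely inhibits this reaction, and extra IP6 cannot compensate for skipping step 1.
3. Prepare a control without dNTPs, because DNA already in the sample also contributes ends.
4. Collect several time points, because a pause should produce ends that accumulate and are later extended.
5. Check a target near 1.5 kb by qPCR, because a map cannot cover positions that the enzyme seldom reaches.
6. Make libraries only from supplemented series whose final sample contains long DNA well above the control. Otherwise, repeat the reaction before sequencing.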